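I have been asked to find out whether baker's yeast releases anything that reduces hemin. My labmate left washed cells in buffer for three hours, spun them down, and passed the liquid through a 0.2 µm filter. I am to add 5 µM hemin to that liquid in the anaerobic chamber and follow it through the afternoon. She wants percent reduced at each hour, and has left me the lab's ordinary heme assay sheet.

The sheet calls for an equal volume of 40% pyridine in 0.2 M NaOH. Is that safe for an oxidation state measurement? It causes trouble when it touches intact yeast, because the ferrous signal then creeps upward, probably as damaged cells spill reductants. With a pellet, I would strip the heme in alkaline 10% pyridine for 1–2 minutes and remove the cells before adding more.

But this liquid was filtered before it ever met hemin. There are no cells to break and no surface to strip, so a separate mild wash would gain me nothing. I will use the ordinary reagent.

Each hour I will mix 500 µL of sample with 500 µL of deoxygenated reagent, leaving out ferricyanide because it would oxidize what I want to measure. I will seal 900 µL in a cuvette inside the chamber, scan from 500 to 600 nm, add dithionite and scan again. The first corrected A557 divided by the second, times 100, is her number. Hemin in fresh buffer will be my negative control.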